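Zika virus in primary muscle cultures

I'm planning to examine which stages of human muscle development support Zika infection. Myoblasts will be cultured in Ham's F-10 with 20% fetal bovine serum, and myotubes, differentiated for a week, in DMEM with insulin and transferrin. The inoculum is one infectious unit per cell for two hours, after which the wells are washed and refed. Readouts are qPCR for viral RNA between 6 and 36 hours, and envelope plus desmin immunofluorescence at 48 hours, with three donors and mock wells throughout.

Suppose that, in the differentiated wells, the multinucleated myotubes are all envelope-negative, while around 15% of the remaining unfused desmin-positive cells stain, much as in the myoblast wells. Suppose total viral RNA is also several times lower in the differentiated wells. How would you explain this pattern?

Your two kinds of well differ in medium and time in culture as well as in differentiation, so I would first ask whether the medium could produce this pattern. Removing serum and adding insulin could alter attachment, metabolism or antiviral signalling. To explain completely negative myotubes, though, the effect would have to be strong, and the unfused cells beside them share the same medium, inoculum and week in culture. Those cells are infected about as often as ordinary myoblasts, and their desmin shows that they are muscle cells. A general block by the medium therefore doesn't fit.

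Dose is the other thing that might not cancel, since one unit per cell is ambiguous once cells fuse. But the unfused cells show that the effective exposure was similar, and a myotube presents much more membrane, so it should encounter at least as much virus. Its larger cytoplasm could dilute a little envelope protein, but productive infection should give conspicuous perinuclear staining by 48 hours. Widespread hidden replication would also sit poorly with the lower viral RNA.

That RNA difference is about what the staining predicts. If, for illustration, three quarters of the nuclei are in myotubes, only a quarter of the culture remains susceptible, giving roughly fourfold less viral RNA at comparable cell input. The RNA could still rise between 6 and 36 hours, because the unfused cells support replication.

I would explain the pattern as a loss of permissiveness with differentiation into myotubes. Myoblasts and residual unfused cells support Zika infection, while myotubes are resistant under these conditions, and the unfused cells probably account for most of the viral RNA in differentiated wells. Report infection separately for the two populations, alongside each donor's fusion index. These readouts do not distinguish a block at entry from one in replication.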